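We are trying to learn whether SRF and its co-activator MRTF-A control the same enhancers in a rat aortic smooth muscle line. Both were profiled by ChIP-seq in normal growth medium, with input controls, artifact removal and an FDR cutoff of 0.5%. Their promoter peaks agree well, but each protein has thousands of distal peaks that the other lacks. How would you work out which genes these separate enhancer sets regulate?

Some of those separate enhancers may not be bound at all. Both proteins work in accessible chromatin, yet even stringent calling against input can leave a quarter or more of peaks in closed regions. Those peaks are largely distal and seldom confirm, so they can masquerade as protein-specific enhancers.

Find DNase-seq data for rat smooth muscle. Primary aortic cells grown under similar conditions are close enough, and ATAC-seq is a plausible alternative. For both proteins alike, take the 250 bp of greatest enrichment in every peak and require direct overlap with an accessible region. Then redo the comparison and gene assignment using only the survivors.

As a check, draw 1,000 size-matched random region sets from input read positions. Your real peaks should overlap the map far more often. The rejected peaks should also be much poorer in SRF motifs, active histone marks and partner binding.

Rejected peaks have had little direct testing, so assay about a dozen by qPCR in two new ChIPs, alongside a dozen survivors. If they often confirm, reconsider the map or the filter.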